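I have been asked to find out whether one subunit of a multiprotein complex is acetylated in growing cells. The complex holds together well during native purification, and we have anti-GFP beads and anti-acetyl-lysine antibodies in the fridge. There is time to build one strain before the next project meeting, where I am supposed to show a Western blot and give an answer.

The usual first move would be to fuse GFP to that subunit and pull it down. But a terminal tag can suppress acetylation even while the cells grow and the complex assembles, so a blank blot could mislead me. A small epitope is no guarantee either. Many proteins may tolerate tags, but I don't know that this one does.

My one strain will carry GFP on a stable partner whose fusion migrates away from the target. I'll purify the intact complex, identify the untagged target's band, and divide its acetyl-lysine signal by the amount of target recovered.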